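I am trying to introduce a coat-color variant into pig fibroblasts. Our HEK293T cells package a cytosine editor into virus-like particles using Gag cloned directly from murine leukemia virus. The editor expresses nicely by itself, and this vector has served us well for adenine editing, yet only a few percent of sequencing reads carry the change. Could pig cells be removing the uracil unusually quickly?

Check packaging before pursuing repair. Viral Gag codons can throttle production of the entire fusion, which neither of your earlier successes rules out. Resynthesize just that Gag segment with synonymous, human-optimized codons, since human cells make the protein. Leave the helper untouched. Prepare both constructs together, measure editor relative to p30 by ELISA, and sequence several targets after equal doses. An approximate doubling of cargo is possible, but the benefit in pig cells is unproven. If editing climbs with cargo, you were short of editor. If only cargo climbs, repair becomes worth investigating.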